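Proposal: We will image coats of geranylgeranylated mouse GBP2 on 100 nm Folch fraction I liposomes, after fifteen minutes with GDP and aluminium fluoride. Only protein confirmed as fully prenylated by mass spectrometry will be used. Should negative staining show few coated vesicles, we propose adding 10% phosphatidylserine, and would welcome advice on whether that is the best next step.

Review: A missing anchor would be most people's first suspect, but your mass spectrometry excludes it. My concern is that the fallback treats an empty membrane as insufficiently attractive, without asking where the protein has gone. Lipidated proteins can sometimes cluster around their own anchors, and extra surface charge need not draw them out.

Human GBP1 can behave this way, forming mostly free discs and stacks beside Folch vesicles. Neither 10% phosphatidylserine nor 10% PI(4,5)P2 rescues binding, whereas brain polar lipid extract or Folch with 25% cholesterol supports it. The reason is unknown and reports are mixed, so for mouse GBP2 this is only a suspicion. If it applies, you could fail twice and wrongly declare the protein unable to coat membranes.

Please make the next step a search between the vesicles, with a liposome-free reaction for comparison. Matching particles in both would suggest free polymers. Then compare plain Folch, Folch with 25% cholesterol and polar extract, each at 0.5 mg/ml, including human GBP1 on polar extract as a positive control. Measure protein-to-lipid FRET before and after activation, since polymers could pellet unaided. Proceed with whichever mixture gives both a clear rise and a fringe around the vesicles.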